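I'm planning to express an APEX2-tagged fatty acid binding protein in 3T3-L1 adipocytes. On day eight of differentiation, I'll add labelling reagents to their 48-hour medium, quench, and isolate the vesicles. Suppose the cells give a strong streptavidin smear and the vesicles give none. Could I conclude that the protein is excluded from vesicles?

You would be inferring absence from a reaction performed on highly diluted material. An enzyme in free-floating particles can leave no visible trace while the same enzyme works in cells, probably because of that dilution. HEK293 vesicles can come out blank this way despite containing the fusion. Adipocyte vesicles may do likewise, so you could mistake failed labelling for exclusion.

Blot the vesicles for the fusion itself, and repeat the labelling on vesicles that have already been pelleted. Clear untreated medium, concentrate it about tenfold and precipitate with polymer. Expose the intact pellet to 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute, before quenching and lysis. Check for Alix and CD81, and for absence of calnexin. If the dish procedure was at fault, the fusion should be present and the pellet should smear well above a no-peroxide control.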